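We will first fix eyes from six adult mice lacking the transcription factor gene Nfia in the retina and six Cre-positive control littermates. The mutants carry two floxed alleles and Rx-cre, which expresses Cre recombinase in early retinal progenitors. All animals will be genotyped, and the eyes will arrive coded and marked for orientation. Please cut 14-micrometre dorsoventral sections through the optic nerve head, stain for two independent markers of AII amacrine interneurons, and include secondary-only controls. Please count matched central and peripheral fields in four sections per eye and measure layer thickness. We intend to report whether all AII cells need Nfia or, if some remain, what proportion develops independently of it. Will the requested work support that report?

A fall in stained cells could reflect the loss of a marker that Nfia regulates, with the AII cells themselves still present. Two independent markers make that much less likely, and secondary-only controls will reveal background from the detection antibodies. Sampling is also reasonable. Oriented sections through the nerve head and matched fields control for regional density, thickness measurements will expose gross shrinkage, and six coded animals per group should resolve a substantial loss.

The harder matter is what a surviving AII cell would mean. Genotyping establishes that a mouse carries Cre and two floxed alleles, but does not show that both alleles were excised in every retinal progenitor. Rx-cre recombination can be incomplete, and a progenitor that escapes passes working Nfia to its descendants. These could become ordinary AII cells expressing both markers.

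Suppose that mutants retain a fifth of the control count. That could mean that a fifth of AII cells develop without Nfia. It could equally mean that every AII cell needs Nfia and about a fifth of the progenitors escaped deletion. The two explanations give the same counts and opposite conclusions. Patchy survival might hint at escape, but could also reflect regional biology. Measuring deletion in whole retina would not settle it either, because a strict requirement would select precisely the rare cells that kept the gene. Nfia status must be read in the survivors themselves, which is feasible because adult AII cells normally express the protein.

As requested, the work can show AII depletion, but it very probably cannot assign any remainder to Nfia-independent development. Add an NFIA-specific antibody, one that does not recognize NFIB or NFIX, to the AII staining, and score each surviving cell against control sections processed alongside. NFIA-positive survivors should be reported as having escaped deletion. Only NFIA-negative survivors should count towards the independent proportion, with the qualification that adult staining cannot show how early the protein was lost.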